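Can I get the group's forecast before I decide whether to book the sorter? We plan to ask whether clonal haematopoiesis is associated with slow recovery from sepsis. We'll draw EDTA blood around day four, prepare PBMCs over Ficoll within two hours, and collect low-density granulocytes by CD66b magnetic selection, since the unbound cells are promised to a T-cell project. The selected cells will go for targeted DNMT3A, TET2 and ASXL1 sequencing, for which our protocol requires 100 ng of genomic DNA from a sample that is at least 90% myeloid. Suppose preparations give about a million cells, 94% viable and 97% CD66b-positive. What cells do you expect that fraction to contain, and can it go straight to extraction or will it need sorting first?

Around day four of sepsis, I expect the marrow to be releasing immature granulocytes, while some mature neutrophils will have become buoyant through activation and degranulation. Both can settle with the PBMCs over Ficoll, and both carry CD66b. The selected fraction should therefore be mostly neutrophil lineage, mixing myelocytes, metamyelocytes, bands and segmented cells in proportions that vary between patients. There may be a few eosinophils, with some monocytes and lymphocytes carried along.

Does that mixture matter here? It would for an expression or functional study, but the requirement is simply 90% myeloid DNA. All those granulocytes are myeloid, and a DNMT3A, TET2 or ASXL1 mutation in a stem cell passes to its descendants at every stage of maturation. Clone representation could differ somewhat between stages, but isolating one would not obviously give a more representative answer.

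At 97% CD66b-positive, there is a comfortable margin. Even if all the remaining cells were unmutated lymphocytes, a variant allele fraction of 10% would fall only to about 9.7%. Lymphocytes stuck to granulocytes could hide among positive events, but they would have to be quite common to breach the threshold, and nothing here suggests that.

Quantity looks comfortable too. A million diploid cells contain about 6 micrograms of DNA, so even 20% recovery gives twelve times what is needed. Neutrophil fragility and nucleases concern me little with processing inside two hours and 94% viability. The magnetic beads should not obstruct a standard extraction, and EDTA is washed away. Sorting would add handling and lose fragile cells to improve a purity that already passes.

My forecast is a mixture of immature and activated mature neutrophils that can go straight to extraction, so I would not book the sorter. I would lyse or freeze the pellet promptly after selection and measure the DNA by fluorometry before making libraries. I am very confident that preparations with these numbers will meet your protocol, and much less sure of the balance of maturation stages in any one patient, which does not affect the decision.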